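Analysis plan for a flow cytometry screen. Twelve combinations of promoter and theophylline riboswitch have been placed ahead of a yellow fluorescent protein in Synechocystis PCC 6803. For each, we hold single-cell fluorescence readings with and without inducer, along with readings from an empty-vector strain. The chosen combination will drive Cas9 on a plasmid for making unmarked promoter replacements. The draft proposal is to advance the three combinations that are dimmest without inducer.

Advance combinations that are bright when induced as well as dim when uninduced, and include Ptrc with riboswitch B. Dimness alone favors cassettes that cannot supply enough Cas9 to edit roughly twenty chromosome copies.

For each combination, subtract the empty-vector median from both readings. Report induced output, uninduced output and their ratio, flagging ratios whose denominator is indistinguishable from background. Low output does not establish tightness, since riboswitch C is weak yet leaks. PconII designs are also reported to edit poorly.

When moving Ptrc to Cas9, retain its 5′ untranslated region and the constant region before the switch, because the contributions of promoter and leader have not been separated. Add PnrsB driving LVA-tagged MazF so that nickel can later cure the vector.

Fluorescence provides only a shortlist, and editing evidence covers few loci. Test the finalists against a control lacking Cas9 expression, requiring plentiful uninduced transformants and heavy killing on 0.25 mM theophylline. Genotype the survivors, then choose the highest product of surviving fraction and edited fraction.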